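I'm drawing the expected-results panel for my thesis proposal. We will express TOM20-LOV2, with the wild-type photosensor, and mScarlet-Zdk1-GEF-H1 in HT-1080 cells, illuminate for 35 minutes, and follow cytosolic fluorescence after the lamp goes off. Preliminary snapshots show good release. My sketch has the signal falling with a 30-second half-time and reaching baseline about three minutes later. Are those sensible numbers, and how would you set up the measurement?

For that construct, draw a signal that stays elevated or drops only partway. Your 30 seconds describes the photosensor resetting. Clearing the cytosol also requires GEF-H1 to reach available anchors, and plain TOM20-LOV2 tends to form aggregates and retrieve it inefficiently. The evidence is qualitative, so leave the half-time and remaining level unspecified.

To improve your chances of a return, propose placing moxBFP between TOM20 and LOV2, with coiled-coil linkers on both sides. Sketch two outcomes for this version, since perhaps half the cells will still fail to recover, and plan at least twice as many recordings as you need.

Pilot your 35-minute exposure at the lowest power giving good release. Lower the light in three steps over 10 minutes, then allow 33 dark minutes. Leave the blue tag unimaged until afterward to avoid reactivating LOV2.

Follow each cell's minimum epifluorescence in a patch away from the nucleus and mitochondrial clusters. After bleach correction, (peak − final)/(peak − initial) gives its recovery. Confirm that mitochondria regain the cargo, note aggregates, and report successes and failures separately.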